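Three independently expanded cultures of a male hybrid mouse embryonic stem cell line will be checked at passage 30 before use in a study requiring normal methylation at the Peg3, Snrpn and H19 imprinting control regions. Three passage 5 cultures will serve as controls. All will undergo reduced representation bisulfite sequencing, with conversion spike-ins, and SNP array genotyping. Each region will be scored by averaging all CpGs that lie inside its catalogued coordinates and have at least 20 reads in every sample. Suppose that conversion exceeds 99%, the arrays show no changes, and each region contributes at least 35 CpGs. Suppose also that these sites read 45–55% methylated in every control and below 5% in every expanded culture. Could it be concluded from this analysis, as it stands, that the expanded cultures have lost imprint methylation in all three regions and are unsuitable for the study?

A fall from about 50% to below 5% is what erasure of an imprint would produce, provided the reads fairly represent both parental alleles and their methylation. Incomplete bisulfite conversion cannot explain it, since unconverted cytosines read as methylated and conversion exceeds 99%. Excessive treatment can convert some methylcytosine, but hardly nine tenths of it, and only in the expanded cultures.

Reduced representation libraries sample the genome unevenly, so an average can shift merely because different sites were captured. Here, however, the same 35 or more CpGs per region are compared in every sample, each with at least 20 reads. The usual enzyme, MspI, cuts regardless of CpG methylation. Catalogued coordinates might include flanking sequence that is not imprinted, and reads from one parental strain might align poorly, but control values of 45–55% show that these sites behave as expected under this very analysis.

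Could the cells have lost the methylated copy of the DNA itself? Embryonic stem cells do acquire chromosome abnormalities, and all three regions lie on mouse chromosome 7, so one event could affect them together. In a hybrid line, though, the SNP array would reveal either chromosome loss or replacement by the other parent's copy. Moreover, Peg3 and Snrpn are methylated on the maternal allele and H19 on the paternal allele. Retaining only one parent's chromosome would drive them in opposite directions, whereas all three fell. Deletions too small for the array would have to remove precisely the methylated allele at three separate loci in every culture, which is implausible.

Assigning reads to parental alleles would add little, because a total below 5% leaves neither allele more than about 10% methylated. The analysis does not establish whether demethylation extends across the genome or has altered expression, but the study's requirement depends on neither.

The conclusion is justified with high confidence and needs no further experiment. All three expanded cultures have lost imprint methylation at the three regions and are unsuitable for the study.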